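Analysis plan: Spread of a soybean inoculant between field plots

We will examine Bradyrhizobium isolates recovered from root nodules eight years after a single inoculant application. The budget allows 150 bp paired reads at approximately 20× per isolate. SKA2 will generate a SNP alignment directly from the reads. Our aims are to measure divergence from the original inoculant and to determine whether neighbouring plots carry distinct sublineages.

The standard build requires five observations of each k-mer, which is too demanding at this depth. Read ends and quality filtering reduce usable coverage, and dropout compounds across isolates. More than half of the variable sites could be lost, understating divergence and blurring sublineages.

We will therefore derive the threshold from observed counts. We will run `ska cov` at k=31 on libraries spanning the depth range, including the lowest, and examine the fitted cutoff alongside the more sensitive histogram trough. The selected value, anticipated to be 3, will be supplied to `ska build` as `--min-count`.

Split k-mer totals from `ska nk` will be checked against genome size, with shortfalls flagged for dropout and excesses for errors or contamination. Because support for this setting comes from simulations, we will compare distances, missing sites and groupings across thresholds. Unstable groupings will be checked by read mapping.

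We will report depths and the threshold, apply no correction factor, and interpret divergence allowing for about one SNP in ten being missed and for rare false calls.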